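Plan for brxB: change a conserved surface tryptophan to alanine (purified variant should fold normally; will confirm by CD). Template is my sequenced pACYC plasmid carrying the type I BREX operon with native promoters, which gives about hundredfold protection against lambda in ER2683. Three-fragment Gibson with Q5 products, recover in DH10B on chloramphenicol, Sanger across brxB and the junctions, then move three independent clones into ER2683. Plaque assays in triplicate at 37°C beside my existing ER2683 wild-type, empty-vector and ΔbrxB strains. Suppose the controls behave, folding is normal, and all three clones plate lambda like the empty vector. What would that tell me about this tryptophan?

My first inclination would be to say that the tryptophan makes a contact essential for defence, since it is conserved, exposed and dispensable for folding. But plating like the empty vector is what almost any broken BREX plasmid would do, so I need to ask what else could produce it.

The assay itself seems an unlikely culprit. A hundredfold window is ample for triplicate plaque counts, and the controls share the host and temperature. Random polymerase errors are also a weak explanation. Although I am amplifying a large operon and reading little of it, Q5 should seldom inactivate three independent clones by chance.

That argument fails, though, if broken plasmids are being selected. BrxB works with other components of a system that must avoid attacking its own host, and a folded but faulty subunit could make that system toxic in a way that a deletion does not. The colonies I recover would then be enriched for insertions, deletions or point mutations in genes such as pglX or brxC. DH10B has active insertion sequences that could supply these, and each transformation is another round of selection. All three clones could lose protection through different lesions outside my Sanger reads. My existing control strains never went through this construction, so their good behaviour would not expose that.

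There is also the gap between purified protein and protein in the cell. A normal CD spectrum does not show that the variant accumulates from its native promoter at 37°C. Still, a well-folded surface substitution makes complete loss less likely, and that would affect why the residue matters more than whether it does.

I would read the result as showing that these plasmids have lost defence, with the tryptophan a likely but unproven cause. Secondary inactivation is a serious enough risk that I will sequence all three whole plasmids from the ER2683 cultures actually assayed. If they are otherwise intact, I can say with good confidence that the substitution abolishes protection against lambda.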